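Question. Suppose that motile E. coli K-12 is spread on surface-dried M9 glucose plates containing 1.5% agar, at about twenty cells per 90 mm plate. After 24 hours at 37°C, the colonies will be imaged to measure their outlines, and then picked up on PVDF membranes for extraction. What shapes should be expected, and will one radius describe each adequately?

Model answer. Neighbouring colonies can distort each other, but twenty small colonies on such a plate will rarely be close enough.

The plan trusts a firm support to keep swimmers in place, and it also involves a second surface. A support can lose its hold when another layer separates it from what it should restrain. Thus E. coli growing on a PVDF filter over hard agar can still move by flagella, and forms irregular, variable colonies.

That requires the filter to be under the cells while they grow. Here it arrives only after imaging. Throughout growth the cells rest directly on dry 1.5% agar, which is too dense for swimming and too hard for K-12 to swarm across.

Expect compact, nearly circular colonies, each adequately described by one radius. Use the motile strain as it is, measure the outlines at 24 hours, and lift the colonies as planned.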